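## Boiled enzyme can partly rescue survival

When you feed a purified enzyme to animals with impaired digestion, the inactive-protein control may itself improve survival. This happens in pectinase-null neonates of the leaf beetle Phaedon cochleariae on Chinese cabbage. Boiled pectinase or bovine serum albumin (BSA), painted on fresh leaves daily at 20 µg per 10 cm², gives nine-day survival above vehicle but below active enzyme.

If you expect boiled enzyme to behave like vehicle, you may size groups for too large a gap. Where protein alone helps, comparing active enzyme only with vehicle also overstates the benefit of catalysis.

## Why a little protein helps

The partial rescue needs no pectinase activity, since BSA gives it too. One possible explanation is that the protein serves as food. Another is that it makes larvae eat more leaf.

## Planning for intermediate controls

Run vehicle, active enzyme, boiled enzyme confirmed to be inactive, and an unrelated protein together, with matched protein masses and the same wetting agent. Compare active with boiled enzyme to estimate the catalytic benefit, and unrelated protein with vehicle to estimate the general protein benefit.

Before the main run, pilot vehicle against BSA at the planned enzyme mass in several cages, recording survival and food eaten per live animal. Better survival with BSA means you should plan for smaller gaps. A gain at equal intake favors nutrition over feeding stimulation.

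If you cannot pilot, place the protein controls midway between vehicle and active enzyme as a planning assumption, and try values on either side. Size groups for the smallest gap that matters. Halving a gap roughly quadruples the animals needed.

## Beyond pectinase-null larvae

Don't assume that the partial rescue carries over to other species, diets, doses, ages or digestive defects. Check first in normally digesting animals too, as the benefit may or may not depend on poor digestion.

## When the usual comparisons hold

Active enzyme versus vehicle remains the right comparison if you only ask whether the whole supplement helps. Fully inactivated enzyme is still an ordinary negative control in cell-free assays, where nothing eats it. Catalysis also still matters in these larvae, since active enzyme beats both protein controls.

When you want to credit a feeding rescue to catalysis, include both protein controls and use enough animals to resolve an intermediate result.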